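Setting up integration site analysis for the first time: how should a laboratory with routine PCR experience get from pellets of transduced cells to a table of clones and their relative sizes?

I'd use sonication followed by ligation-mediated PCR and Illumina sequencing, following a published protocol such as INSPIIRED. Random shearing and UMIs in the linker let you count original molecules, which avoids most of the PCR bias in read counts.

Harvest at least two weeks after transduction to dilute unintegrated vector. Column-extract DNA, quantify by fluorometry and measure vector copy number. Shear about 1 µg (150,000 diploid human cells) to 300 to 800 bp, then end-repair, A-tail and ligate the UMI linkers. Run nested LTR-to-linker PCR, roughly 20 to 25 cycles per round, adding unique dual indexes. Check the primers against your actual LTR, and include a blocking oligo to suppress the internal vector product. Sequence 2 × 150 bases with about 15% PhiX, aiming for 200,000 to 500,000 read pairs per sample.

Keep reads containing the LTR end, save the UMI, trim and align with BWA-MEM. Filter on mapping quality and an intact junction, since a strict whole-read identity cutoff can occasionally erase a real clone. Merge sites within about 7 bp, then divide each site's distinct UMIs by the sum over all sites to get your table. Shear points also work for small clones, but underestimate dominant ones, which exhaust the available fragment lengths. Remember that one multicopy clone contributes several rows.

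Pilot with untransduced DNA, water and a known clone spiked into polyclonal DNA at levels up to 75%. Keep setup physically separate from PCR products, since carryover is the commonest trouble.

Without a sonicator, enzymatic random fragmentation works well. For a one-off dozen samples, a core or commercial service is usually cheaper than establishing the method.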